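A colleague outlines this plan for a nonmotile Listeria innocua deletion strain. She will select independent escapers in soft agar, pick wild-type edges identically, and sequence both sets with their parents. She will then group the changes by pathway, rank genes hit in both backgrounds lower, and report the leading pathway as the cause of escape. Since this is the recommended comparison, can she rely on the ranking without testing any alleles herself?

No, the ranking only nominates candidates. Her comparison is worthwhile: in L. monocytogenes EGD-e, fliM mutates in selected wild type and rsbX-deletion escapers alike, while the probable suppressors scatter through the SigB pathway. But a shared mutation might improve spreading generally, cooperate with another lesion, or itself suppress.

She should rebuild the pathway candidate and any shared allele, separately and together, in the unselected mutant, and move the shared allele into wild type. Score before spontaneous escapers appear, and credit whichever allele or combination restores motility.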